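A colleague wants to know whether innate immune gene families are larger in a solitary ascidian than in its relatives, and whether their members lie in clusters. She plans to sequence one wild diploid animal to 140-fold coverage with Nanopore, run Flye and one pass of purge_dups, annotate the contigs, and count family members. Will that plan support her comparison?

Settle the assembly before counting, and if many allelic contigs survive the purge, rebuild it without their reads. Leftover alleles can masquerade as extra family members, while purging cannot reconnect a fragmented cluster.

She should assign reads uniquely across all contigs with LAST and last-split, remove those on flagged haplotigs, and reassemble. She should repeat, reviewing purge_dups cutoffs, until no flags remain. In tunicates of about 60 Mb, this eliminates flagged haplotigs and generally increases contiguity at first. Its merit relative to re-purging and joining is unmeasured.

From all saved rounds, she should choose the best compromise between contiguity and duplicated BUSCOs, without appreciable completeness loss. If it does no better than the re-purged first draft before joining, she should use that draft.

Real recent duplicates might also be flagged, and BUSCO can miss their loss. She should therefore map the unfiltered reads, paying particular attention to immune clusters. Unspanned joins or new stretches at twice diploid depth warrant restoring reads or choosing an earlier round. She should then count genes on the assembly that passes.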